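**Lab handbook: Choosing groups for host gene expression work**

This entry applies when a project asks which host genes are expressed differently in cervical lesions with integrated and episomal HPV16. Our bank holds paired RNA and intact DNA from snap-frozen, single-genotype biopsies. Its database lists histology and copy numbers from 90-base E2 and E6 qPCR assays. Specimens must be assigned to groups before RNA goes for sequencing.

1. Relabel normal E2/E6 results as "no E2 disruption detected." The assay cannot see breaks outside its amplicon, so integrants would contaminate the episomal group and shrink expression differences.
2. Retest the DNA with five 1–2 kb amplicons laid across all of E1 through L1. This is the essential step, because it brings nearly any break, including those in late genes, inside a measured product.
3. Quantify each tile and a length-matched E6/E7 reference separately, with extended elongation and individual standard curves, because long products vary in efficiency.
4. Calculate R as the lowest tile count divided by the E6/E7 count, since one depleted tile is enough to indicate disruption.
5. Assign presumed episomal above 0.9, mixed at 0.1–0.9 and integrated below 0.1. Check these provisional limits with replicate intact controls, because noise pulls a minimum downward.
6. Calculate copies per cell as 2 × E6/E7 copies ÷ copies of a single-copy human gene. Flag negatives above roughly 40, where episomes can conceal integrants.
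7. Sequence junctions in a subset before committing RNA, because deleted episomes and full-length tandem integrants can be misassigned.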